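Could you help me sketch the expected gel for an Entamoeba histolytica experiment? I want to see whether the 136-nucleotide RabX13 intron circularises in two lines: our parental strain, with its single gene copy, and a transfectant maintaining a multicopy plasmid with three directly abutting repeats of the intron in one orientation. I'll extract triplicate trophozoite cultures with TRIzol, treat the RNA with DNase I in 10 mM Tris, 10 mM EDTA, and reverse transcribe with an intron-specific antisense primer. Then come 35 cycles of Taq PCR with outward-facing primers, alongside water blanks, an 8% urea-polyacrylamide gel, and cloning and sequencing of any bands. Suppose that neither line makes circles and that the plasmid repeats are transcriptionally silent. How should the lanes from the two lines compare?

Outward-facing primers amplify any template with an intron end joined to an intron start. A circle provides that junction, but so do the plasmid's abutting repeats, twice per molecule and without transcription. The single genomic copy does not.

The outcome therefore depends on DNA removal. DNase I needs magnesium and calcium, and 10 mM EDTA with no added metal leaves it essentially inactive. TRIzol alone is insufficient: roughly a million cells with tens of plasmids each, even at 0.1% carryover, leave tens of thousands of templates. Thirty-five cycles can reveal tens to hundreds, and Taq copies DNA regardless of the reverse transcription primer.

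The parental lanes and water blanks should lack specific products, while the transfectant should show a convincing false circle band. Its size will be 136 nucleotides minus any gap between the primers' 5′ ends, possibly with a weaker band 136 nucleotides longer. Sequencing will show the end-to-start junction expected of a full-length circle, so it will not expose the artefact. Repeat the digestion in magnesium/calcium buffer, adding EDTA only afterwards, and include no-RT controls. The present band should appear without reverse transcriptase and disappear after effective digestion.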